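Rules that recognize the usual case can erase an unusual one before anybody inspects it. The bacterial annotation program Prokka assumes that protein genes don't overlap RNA genes, and by default deletes those that do, even when the RNA prediction is doubtful. Later programs inherit the gap, and a conserved gene appears lost. Any analysis downstream of a filter can repeat its mistakes while seeming to confirm them.

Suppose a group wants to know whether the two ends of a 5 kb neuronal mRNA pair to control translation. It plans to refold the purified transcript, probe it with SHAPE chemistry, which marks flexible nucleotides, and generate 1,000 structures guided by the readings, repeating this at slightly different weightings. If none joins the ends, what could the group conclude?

All those structures descend from one scoring rule. High reactivity counts against a helix much as an overlap counts against a gene, and each rerun inherits the objection. The penalty is graded, unlike Prokka's ban, but small adjustments may still fail to overcome it. Functional pairings can vanish this way, probably because they form fleetingly or require proteins. How often this happens is unknown, but the possibility makes declaring the ends independent unsafe.

The group could say only that the dominant refolded conformation probably lacks the contact. To investigate function, it should also fold the full sequence without SHAPE, allowing pairs at any distance. Even that can miss contacts, but any probable helix joining the ends merits testing, however reactive its strands or attractive their local partners. The test is to mutate each strand separately, then combine the changes to restore complementarity. If each single mutant retains half of normal activity, independent defects predict a quarter for the double, and a value clearly above half supports pairing.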